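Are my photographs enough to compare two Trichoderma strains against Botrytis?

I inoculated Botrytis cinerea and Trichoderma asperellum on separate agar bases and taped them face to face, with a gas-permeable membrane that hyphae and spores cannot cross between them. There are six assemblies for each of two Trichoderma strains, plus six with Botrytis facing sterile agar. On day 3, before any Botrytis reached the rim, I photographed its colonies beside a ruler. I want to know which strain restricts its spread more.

**Best answer**

Yes, measure the colony areas from your photographs.

Images become misleading when the fungi meet and you want to know how heavily Trichoderma has colonized the other colony. It can then creep underneath along the agar, or thicken without covering more ground, and you would need to harvest the entire colony for absolute qPCR with Trichoderma-specific primers. Your membrane keeps the fungi apart, so there is no invading growth to overlook. You are asking how far Botrytis spread, which a photograph records directly.

1. Code the filenames so that you do not know the treatment while measuring.
2. Set the scale for each image from its ruler, using ImageJ or a similar program.
3. Trace the outer edge of the Botrytis colony and record the enclosed area. Take the most care here, because the young margin can be faint. Apply the same rule for the edge throughout, and inspect any automatic outlines by eye.
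4. Average the areas of the six controls to obtain C.
5. For each treated colony with area T, calculate percentage inhibition as 100 × (C − T)/C. State that you used area, since diameters give different percentages.
6. Plot all the individual areas, then compare the two strains with Welch's t-test on those areas. Each assembly is one replicate, however many times you traced it. If you also want tests against the control, use a one-way ANOVA with Tukey's comparisons, provided the scatter is similar among groups.
7. Report mean inhibition for each strain and the difference in area with its 95% confidence interval.

If one strain leaves clearly smaller colonies, you can conclude that it restricted spread more under these conditions, consistent with an effect through the shared air. Protection of plants would need a separate test.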